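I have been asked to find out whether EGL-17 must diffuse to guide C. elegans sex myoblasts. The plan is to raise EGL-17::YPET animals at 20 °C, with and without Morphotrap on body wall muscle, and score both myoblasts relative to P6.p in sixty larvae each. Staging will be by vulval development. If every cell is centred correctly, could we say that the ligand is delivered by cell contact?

A growth delay could masquerade as a migration defect, but staging by anatomy takes care of that.

I'm less comfortable with arguing from an absence of effect when nothing shows that the block is in place. Whenever interception is inferred from the design of a reagent, an unchanged outcome has two explanations: the route was unnecessary, or it stayed open. More samples can't separate them. Here the route is the extracellular space, and if EGL-17 passes the nanobody, I would credit cell contacts with the work of freely dispersing ligand.

In fact, normal positions are just what this strain gives. Muscle Morphotrap is effective against Wnt but takes up no visible EGL-17::YPET, compatible though the tag is. I have no explanation for that, and none is established. So the result would say nothing about contact delivery.

I'll use a sink that does catch this ligand, a single copy of its receptor isoform EGL-15(5A) under the myo-3 promoter. First I need to see our fusion on muscles near the source in sink animals alone, after subtracting gut autofluorescence. Then I'll score positions, expecting about half the cells to be misplaced. The successful half won't be evidence for contact delivery either, since depletion is partial and a little ligand can suffice. I'll test that directly by quantifying ligand in those correctly placed cells against stage-matched controls, where I expect to find it reduced.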